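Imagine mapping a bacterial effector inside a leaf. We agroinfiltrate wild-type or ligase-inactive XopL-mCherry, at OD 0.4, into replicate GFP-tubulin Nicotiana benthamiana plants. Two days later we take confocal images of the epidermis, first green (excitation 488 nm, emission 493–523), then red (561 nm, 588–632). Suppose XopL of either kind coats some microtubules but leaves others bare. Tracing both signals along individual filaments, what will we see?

I am using green as my reference for where microtubules are, so I need to ask whether it reports coated and bare filaments equally. GFP-tubulin is built into the lattice, and a protein binding the outside should not displace it. GFP could lose some energy to nearby mCherry, though, dimming precisely the coated stretches. To hide a filament, most of its GFPs would need an acceptor within roughly five nanometres. With bulky fusion proteins, incomplete occupancy and some immature mCherry, I would expect slight dimming at most.

I also wonder whether the two images show the same array, since green is taken first. Cortical microtubule ends move at roughly a few to twenty micrometres per minute, so a delay of seconds can misalign a tip, but the anchored shafts stay put. Sequential excitation with these windows also gives little crosstalk, as 561 nm barely excites GFP.

Finally, active XopL might stress cells or thin the array relative to the inactive version. That could change how many filaments I can trace, but coated and bare filaments within one living cell remain a fair comparison.

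I therefore expect, for both XopL versions, red filaments that follow green ones, with coincident peaks in profiles drawn across them. Bare microtubules will show green with only background red, and where a coat ends, the green will continue. The intensities need not be proportional, because green mainly reflects how many microtubules are bundled, while red also reflects XopL occupancy.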